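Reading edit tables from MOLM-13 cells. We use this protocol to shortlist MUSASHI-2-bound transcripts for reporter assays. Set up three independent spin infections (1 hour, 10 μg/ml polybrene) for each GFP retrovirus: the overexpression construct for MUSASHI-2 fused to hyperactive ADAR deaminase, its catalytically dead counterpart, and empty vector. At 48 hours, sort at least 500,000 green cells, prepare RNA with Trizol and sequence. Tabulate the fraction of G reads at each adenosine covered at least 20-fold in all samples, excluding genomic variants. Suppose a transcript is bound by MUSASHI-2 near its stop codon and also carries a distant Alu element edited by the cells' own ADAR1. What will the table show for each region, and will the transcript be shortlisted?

We can sketch two regions across three arms. Near the stop codon, MUSASHI-2 recruits either fusion, but only the active one edits. At the Alu, endogenous ADAR1 works in all three.

Does that background really cancel? Infection could raise ADAR1 through interferon, but every arm shares the virus exposure, polybrene and sorting. The fusion also lacks ADAR's double-stranded RNA-binding domains and is tethered far away, so a large change at the Alu is unlikely.

We should also ask whether extra MUSASHI-2 changes the transcript's abundance. It may, but we measure G as a fraction of reads at each site, and the dead fusion shares the overexpression. Abundance would matter mainly if coverage fell below 20 reads in a sample, which is unlikely for a reasonably expressed transcript.

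So near the stop codon, we expect one or more adenosines with reproducibly raised G fractions in the active arm and near zero in both controls. At the Alu, we expect similar, nonzero G fractions in all arms, so those sites drop out of the comparison. The transcript will be shortlisted on its fusion-specific sites near the stop codon.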